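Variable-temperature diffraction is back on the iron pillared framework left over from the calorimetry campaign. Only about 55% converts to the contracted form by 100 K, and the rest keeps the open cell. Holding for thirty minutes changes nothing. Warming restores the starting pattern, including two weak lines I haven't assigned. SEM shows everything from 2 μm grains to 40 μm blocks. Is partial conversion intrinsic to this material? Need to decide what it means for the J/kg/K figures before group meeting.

If this powder was never pressurized in gas, my best bet is that 55% reflects its size distribution. Small grains of pillared frameworks often stay open while large ones contract, and the flat hold argues against simple slow kinetics. The quickest test is to separate coarse and fine fractions by settling, reactivate both and repeat the 100 K pattern. Avoid grinding, which adds defects.

If the fractions behave alike, residual guest propping the pores open comes next, so check by TGA, reactivate and load under dry gas. After that comes damage or oxidation from the campaign, which ambient-pressure DSC and diffraction against unused or fresh material should reveal. Do that first if the powder spent hours under high-pressure gas, which in some frameworks lastingly shifts or blocks the transition and produces an inactive dense polymorph. The two weak lines need checking against dense polymorphs, linker, iron oxides and a supercell, though a minor impurity wouldn't explain 45% retaining the open cell.

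For group meeting, the calorimetric J/kg/K figures stand as measured per total sample mass, since they already include any incomplete conversion, but keep runs before and after any gas exposure separate. Dividing by 0.55 gives about 1.8 times as much, but that's only an estimate for full conversion, valid if the calorimeter reached the same fraction of total mass, extra phases included. Earlier runs may have had more active material, and pressure may drive conversion further. Any Clausius-Clapeyron value based on cell volumes assumes full conversion and needs scaling down before comparison. Present the measured values as specific to this batch and its history, with diffraction under pressure as the fallback for settling the fraction.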